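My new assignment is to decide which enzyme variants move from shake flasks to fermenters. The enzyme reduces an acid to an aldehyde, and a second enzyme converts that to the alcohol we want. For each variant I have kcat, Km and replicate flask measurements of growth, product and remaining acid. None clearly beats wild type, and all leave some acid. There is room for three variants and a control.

The unused acid makes me want a faster enzyme, but it is ambiguous. Aldehyde made too quickly can harm cells or be oxidized back to acid, wasting ATP and NADPH. Flasks run at lower flux and may conceal this, so a much weaker enzyme could look unremarkable now and lead in the fermenter.

I therefore need a range of activities. I will retain every variant with normal growth and a titer comparable to wild type, given replicate scatter, whatever acid it leaves. I will order these by v = kcat × S/(Km + S) at several plausible substrate levels, checking kcat/Km as well. Alongside wild type, I will run the top flask producer, the slowest one retained, and one in the biggest activity gap left.

Time courses of product, acid, biomass and, if feasible, aldehyde will show whether less activity helps. Support for this idea is limited, so I will cross-check any benefit by lowering wild-type expression. The winner gets repeats and a fed-batch run before we mutate it again.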